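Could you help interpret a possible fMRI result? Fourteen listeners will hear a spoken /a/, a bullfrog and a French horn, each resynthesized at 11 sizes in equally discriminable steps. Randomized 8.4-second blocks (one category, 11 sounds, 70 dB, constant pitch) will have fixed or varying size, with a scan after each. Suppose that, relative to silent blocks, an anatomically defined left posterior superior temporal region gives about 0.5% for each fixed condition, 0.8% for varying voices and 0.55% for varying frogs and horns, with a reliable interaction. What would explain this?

The useful comparison is what size variation adds within each category: about 0.3 percentage points for voices and 0.05 for frogs and horns. Pitch and level are constant and the steps are equally discriminable, so louder sounds or more obvious changes are poor explanations for that difference.

One concern is that voices might simply drive this region harder, so that the same proportional effect produces a larger absolute difference. Frogs and horns rise by 10%, however, and the fixed voice response would have to be about 3% for that gain to add 0.3 points. It is 0.5%, just like the others, and it rises by 60%. A general preference for voices therefore doesn't account for your result.

Another consideration is adaptation, since fixed blocks repeat a sound and varying blocks provide relief from repetition. A general response to acoustic change should appear for all three categories, and it may explain the small shared increase. To explain the remainder, release from adaptation would have to be much greater for voices, which is itself a form of selective sensitivity to changes in voice size. One scan per block cannot separate that mechanism from additional active processing, but the interaction stands under either.

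The likeliest explanation is that this left posterior superior temporal region is preferentially sensitive to size-related changes in the spectral envelope of speech. Changing vocal tract length shifts the formants, which also carry vowel identity, so listeners must adjust for the speaker to keep hearing the same /a/. Frogs and horns make no comparable phonetic demand. You can report a voice-selective response to size variation among the sounds tested, with vocal tract normalization as a plausible function.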